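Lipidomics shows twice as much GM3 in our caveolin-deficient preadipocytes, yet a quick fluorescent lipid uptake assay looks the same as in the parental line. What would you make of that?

The two results are compatible, and my best bet is altered GM3 synthesis, sorting or turnover with little change in bulk uptake. Lipidomics measures a pool built up over days, whereas your assay follows an added analog for minutes. I'd first confirm that the increase holds in independent cultures at matched confluence, and in a second clone or a rescue, since gangliosides vary considerably with density and between clones.

Then look at the rest of your lipidomics. GM3 rising with its downstream gangliosides, or at the expense of LacCer, suggests more synthesis, so run qPCR for St3gal5. If GM2, GM1 and GD1a have fallen, conversion may be reduced, so check B4galnt1. A parallel rise in BMP, cholesterol and other sphingolipids points toward slower lysosomal clearance.

The most useful next experiment is to find where the extra GM3 sits. Stain live cells on ice with an anti-GM3 antibody for flow, and image fixed, saponin-permeabilized cells with LAMP1. Avoid methanol and Triton, which extract the lipid, and don't substitute cholera toxin B, which mainly reports GM1. More surface signal fits increased production or surface retention, while accumulation in LAMP1 compartments favors a sorting or degradation defect. Cells treated for three or four days with 1 µM eliglustat, to deplete glycosphingolipids, make a good specificity control.

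The quick assay could also have missed a sorting defect, because caveolae bud slowly and other routes probably dominate early uptake. Fibroblasts lacking them can divert glycosphingolipid to lysosomes after hours of excess, which a longer chase alone may not reveal. Load 5 µM BODIPY-LacCer continuously for 3 hours at 37°C, wash, and chase for 1 hour, adding 20 nM LysoTracker Deep Red near the end, to compare Golgi and lysosomal delivery. Results vary between labs and may not carry over to preadipocytes, so check by varying dose and loading time separately.

Since surface label can swamp the internal signal, also repeat the quick assay as a control, with about 2 µM probe loaded on ice, a five minute warm-up and a cold defatted BSA back-exchange, normalizing to initial surface labeling.

If both match the parental line, accept that handling of this probe is normal under these conditions. Should the staining be inconclusive, a labeled serine or sugar pulse-chase read by LC-MS will separate faster synthesis from slower breakdown.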